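It is easy to assume that a disordered protein fragment which still binds after harsh purification is unharmed. In fact, one strong contact can conceal the weakening of a second, possibly caused by the loss of a small structure that aligned the two.

Sugars can mislead too. On one variant of the blood protein alpha-1-antitrypsin, a fucose sugar favours binding to the enzyme elastase, but only while the sugar chain keeps its tips, which the fucose probably repositions. In both cases, routine processing weakens an interaction, possibly by removing support for a contact.

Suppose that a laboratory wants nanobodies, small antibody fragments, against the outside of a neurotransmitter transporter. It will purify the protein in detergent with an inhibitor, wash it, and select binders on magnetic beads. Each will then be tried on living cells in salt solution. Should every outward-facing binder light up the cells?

Perhaps not. The inhibitor, like the lost structure or sugar tips, could sustain a contact, leaving good nanobodies apparently useless in its absence.

With G protein-coupled receptors, nanobodies selected on washed protein can bind cells only when a particular drug is present, often the one used in purification. For transporters this is a suspicion, and a direct check would settle it. Before discarding clones or declaring them inward-facing, stain with no drug, the exact purification inhibitor and several different ligands, each kept saturating throughout. Any drug-dependent clone should light up with its partner drug, while identically treated cells lacking the transporter stay dark.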